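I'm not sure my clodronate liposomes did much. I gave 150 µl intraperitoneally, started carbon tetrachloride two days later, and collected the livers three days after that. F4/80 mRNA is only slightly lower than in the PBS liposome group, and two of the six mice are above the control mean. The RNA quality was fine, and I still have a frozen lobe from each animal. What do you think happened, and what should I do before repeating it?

My best bet is that depletion worked at least partly, and recruited macrophages restored the signal. Three days after carbon tetrachloride, the liver is full of monocyte-derived cells expressing F4/80. The two high mice could also reflect missed injections or settled liposomes.

Run Clec4f and Timd4 for resident Kupffer cells, plus Ccr2 and Ly6c2 for recruits, on your existing cDNA. Low resident markers relative to controls support depletion, while normal levels suggest poor delivery. Confirm by staining the frozen lobes for CLEC4F and F4/80.

Before repeating, check three uninjured mice per group 48 hours after dosing. Use liposomes that have never been frozen, brought to room temperature and gently inverted before each injection. If depletion is poor, switch to 200 µl intravenously. If you need sustained depletion, redose every two to three days.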